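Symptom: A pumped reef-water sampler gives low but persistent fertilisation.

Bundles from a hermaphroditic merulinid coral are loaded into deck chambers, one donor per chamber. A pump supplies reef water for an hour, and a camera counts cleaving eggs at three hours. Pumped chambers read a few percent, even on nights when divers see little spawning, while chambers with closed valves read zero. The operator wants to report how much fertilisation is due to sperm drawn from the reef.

Likely cause: The standard correction treats the closed chambers as blanks and assigns the remainder to reef sperm, but the bundles release sperm of their own. In a coral that can self, this may explain the whole signal even when blanks read zero. Donors may differ in self-compatibility, and selfing may begin after the camera has finished.

Check: Give each donor its own closed chamber, and image all chambers at three and six hours. New two-cell embryos long after pumping stopped suggest selfing. Evidence for delayed selfing is sparse, so look for it in your own material. A second zero still cannot exclude selfing in the pumped chambers.

Remedy: Establish the sperm source from offspring genotypes. Remove embryos by the four-cell stage, grow them for about 36 hours, and compare them with donors and nearby adults at several hundred SNPs. Allow the mother as father, and count larvae as outcrossed when non-maternal alleles exceed typing error. Multiply the camera's fertilisation rate by the outcrossed fraction. Without genotypes, report the reading as a maximum that could consist entirely of selfing.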